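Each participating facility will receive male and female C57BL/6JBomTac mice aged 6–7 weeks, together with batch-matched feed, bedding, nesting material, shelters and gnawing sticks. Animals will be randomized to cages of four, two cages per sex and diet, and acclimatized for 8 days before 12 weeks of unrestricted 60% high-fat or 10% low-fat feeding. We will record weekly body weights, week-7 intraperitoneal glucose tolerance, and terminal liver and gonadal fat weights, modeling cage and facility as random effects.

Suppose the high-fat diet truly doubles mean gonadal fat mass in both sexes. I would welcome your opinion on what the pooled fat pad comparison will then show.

The obvious expectation is that the pooled comparison will show gonadal fat pads about twice as heavy on the high-fat diet. Each facility contributes 16 mice in four cages per diet, with matched supplies and randomized allocation.

Dominance among cage mates could blur this, particularly in males, because rank can affect feeding, stress and fat deposition. To hide a doubling, though, it would have to produce enormous scatter or act very differently on the two diets. Hierarchies form in both arms, food is unrestricted, and their contribution is already part of the ordinary variation among group-housed mice. Even with a generous coefficient of variation of roughly 40%, a doubling amounts to about one and a half to two standard deviations. Pooling facilities makes the standard error a small fraction of that difference, and the random effects account for shared cage and site conditions.

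The straightforward expectation holds. The analysis should show a clear, statistically significant increase of about twofold in both sexes, with social rank adding only some spread around the means.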